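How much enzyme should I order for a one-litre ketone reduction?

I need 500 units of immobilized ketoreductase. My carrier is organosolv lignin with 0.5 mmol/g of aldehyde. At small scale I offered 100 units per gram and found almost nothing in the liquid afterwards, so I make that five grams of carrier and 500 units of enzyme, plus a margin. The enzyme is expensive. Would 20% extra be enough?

Hold the order until you have assayed the washed solid and tried lignin with about 1.5 mmol/g of aldehyde. Your calculation assumes that whatever left the liquid still works, and that could be wrong by tenfold or far more.

Lignin adsorbs protein without any help from aldehydes. A lightly modified grade can capture everything and leave very little active, probably because the enzyme is damaged on the bare hydrophobic surface.

Load both grades at 5 mg protein per gram for the same time. Include carrier that you quenched beforehand with sodium borohydride. If that also strips enzyme from solution and your solids have little activity, try a hydrophilic coating such as polyethyleneimine.

Then size the batch from the best preparation. The grams of carrier needed equal 500 divided by the measured units per gram of washed solid. Multiply that mass by the units offered per gram to get your order.

Expect to need thousands of units even after improvement. The density benefit is not established across enzymes, so check it at small scale before buying.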